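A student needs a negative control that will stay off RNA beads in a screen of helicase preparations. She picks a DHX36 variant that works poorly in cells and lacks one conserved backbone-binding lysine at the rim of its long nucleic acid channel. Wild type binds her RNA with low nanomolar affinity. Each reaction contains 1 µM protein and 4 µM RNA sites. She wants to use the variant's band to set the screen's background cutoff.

Only one rim contact is missing, and RNA sites far exceed Kd.

**Will the variant stay off the beads?** Probably not. With excess RNA, the bound fraction is roughly sites/(sites + Kd), which exceeds 95% even at a weakened Kd of 100 nM.

**What happens to her cutoff?** It could approach the wild-type signal and reject good preparations. She should define background with RNA-free beads.

**Is strong binding guaranteed?** No, findings vary among laboratories. She should compare input-normalized recovery after her washes and titrate both proteins against trace RNA.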